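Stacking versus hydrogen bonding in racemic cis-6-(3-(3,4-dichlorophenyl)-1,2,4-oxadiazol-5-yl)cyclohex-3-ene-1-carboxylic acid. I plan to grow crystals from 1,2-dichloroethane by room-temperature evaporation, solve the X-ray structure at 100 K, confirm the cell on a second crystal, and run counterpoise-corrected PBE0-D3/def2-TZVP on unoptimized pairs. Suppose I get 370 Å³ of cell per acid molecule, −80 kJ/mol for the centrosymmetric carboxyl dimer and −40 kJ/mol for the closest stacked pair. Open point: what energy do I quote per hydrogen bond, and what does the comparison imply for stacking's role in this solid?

If the conclusion proved wrong despite a matching second cell, the cause would be something both crystals share, such as dichloroethane built into the lattice. The cell volume tests this. The acid, C15H12Cl2N2O3, has 22 non-hydrogen atoms, and at roughly 17 to 18 Å³ each it needs about 375 to 395 Å³, or slightly less when cold. The observed 370 Å³ gives an ordinary density of 1.52 g/cm³ for the acid alone. Even half a solvent molecule would need roughly 55 Å³ more, so a solvate is very unlikely. Solvent could still select a polymorph, but that would not invalidate an analysis of this solid.

Another step that neither the second crystal nor counterpoise correction checks is hydrogen placement. X-ray O–H distances are too short, which tends to understate binding in unoptimized pairs. Normalizing them could strengthen the dimer by roughly 10 to 20 kJ/mol, so the treatment should be stated. However, −80 kJ/mol is reasonable for an acid dimer with frozen monomers, and such a shift would neither reverse the ranking nor make stacking negligible.

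The centrosymmetric dimer contains two equivalent O–H···O bonds, so the figure to quote is about −40 kJ/mol per hydrogen bond, described as half the pair interaction energy at the crystal geometry. The dimer is twice as strong as the stacked pair, while the stacked pair, including all its contacts, is comparable to one hydrogen bond. Per molecule, the dimer contributes −40 kJ/mol, and stacking contributes −20 kJ/mol with one such neighbour or −40 kJ/mol with two in a column. The carboxyl dimer is thus the stronger individual motif, and stacking is a substantial contributor to holding those dimers together.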